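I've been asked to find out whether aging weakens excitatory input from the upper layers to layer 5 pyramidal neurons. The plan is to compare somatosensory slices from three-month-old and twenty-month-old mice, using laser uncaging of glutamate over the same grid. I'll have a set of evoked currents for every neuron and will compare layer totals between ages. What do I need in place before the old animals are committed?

Each trace starts with glutamate exciting cells near the spot, including parvalbumin (PV) interneurons. In young adults, at room temperature with NMDA receptors blocked, their inhibition removes about a third of the upper-layer input measurable with them silenced. That isn't established in old mice, so changed inhibition could masquerade as changed excitation.

I'll need PV-Cre animals at both ages, injected with Cre-dependent eNpHR3.0 virus 2–4 weeks beforehand. Full-field 593 nm light will span 7 ms before to 60 ms after each flash. First I'll verify grid coverage, at least a halving of fast inhibitory currents, and no light effect without opsin.

Then I'll interleave lit and dark trials, comparing maps and cell-attached spikes from several excitatory neurons flashed on and around their somata at mapping power. Extra spikes would show suppressed firing without clearing my clamp. Larger currents alone would send me to improve the clamp. Either finding keeps silencing in.

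Neither map is proven closer to real connectivity. Unless both measures stay within repeat-trial scatter, I'll compare ages under both conditions, layer by layer.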